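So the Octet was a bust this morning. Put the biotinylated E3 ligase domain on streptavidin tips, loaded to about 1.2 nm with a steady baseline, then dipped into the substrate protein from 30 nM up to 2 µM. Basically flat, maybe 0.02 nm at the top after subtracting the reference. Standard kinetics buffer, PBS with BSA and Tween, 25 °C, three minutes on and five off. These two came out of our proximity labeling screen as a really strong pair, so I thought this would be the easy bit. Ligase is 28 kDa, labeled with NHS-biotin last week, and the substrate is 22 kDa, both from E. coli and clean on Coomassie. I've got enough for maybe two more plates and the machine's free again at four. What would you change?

My best bet is weak or modification-dependent binding. Proximity labeling doesn't prove direct contact, and many E3s need a phosphorylated or otherwise modified degron that E. coli won't supply. NHS-biotin may also have blocked the site.

1. Before four, check that your constructs contain the recognition domain and likely degron.
2. On plate one, titrate substrate up to 20 to 50 µM, buffer matched, with reference tips at each concentration. Include a known binder, if available, to test the ligase.
3. On plate two, flip the orientation, using substrate biotinylated at about 1:1 and desalted, against unlabeled ligase.

Signal only at high concentration suggests weak affinity, so fit at steady state. Signal only when flipped implicates labeling or immobilization. If plate one is flat, consider saving material for modified substrate, and try co-IP from cells treated with MG132. If the likely interface is oppositely charged, PBS may screen it, so try a few wells in 20 mM HEPES, 5 mM NaCl with Tween, watching the reference tips for nonspecific sticking.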